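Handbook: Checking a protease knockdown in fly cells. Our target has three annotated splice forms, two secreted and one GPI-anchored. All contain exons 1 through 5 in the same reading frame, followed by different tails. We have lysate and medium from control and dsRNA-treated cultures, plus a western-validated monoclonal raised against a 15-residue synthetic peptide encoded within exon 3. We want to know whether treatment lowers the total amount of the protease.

An antibody described as recognizing a common domain can overlook a splice form when its immunogen reaches into variable sequence. Here the entire immunizing peptide is present in every form. Treat the antibody as a reporter of all three and run the ordinary knockdown blot.

1. Load equal amounts of lysate protein from independent control and treated cultures, so that culture variation can be distinguished from knockdown.
2. Run medium separately, matching collection time and cell number, because two of the forms leave the cell. Concentrate all samples equally if the signal is weak.
3. Include a dilution series of the control to establish the range in which signal follows protein amount.
4. Stain for total protein after transfer, which lets you correct uneven lysate loading.
5. Probe at the validated dilution and avoid saturation, since clipped control bands make knockdown look smaller.
6. Sum the specific bands in each lane, normalize, and divide treated by control for each fraction. A drop in both fractions can be read as a drop in total protease.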